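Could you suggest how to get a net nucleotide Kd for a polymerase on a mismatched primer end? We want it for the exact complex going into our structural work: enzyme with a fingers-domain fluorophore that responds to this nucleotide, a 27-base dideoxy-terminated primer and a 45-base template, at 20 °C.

You'll be reading affinity from a curve's midpoint, so ask whether anything besides binding shapes that curve. A fit folds any omitted concentration-dependent step into the constants it has. In slow mismatch extension, the midpoint of incorporation rates can lie severalfold above the net Kd, possibly because a second nucleotide speeds chemistry.

That requires chemistry to contribute to the signal. Your primer lacks a 3′-OH and cannot react, and this blocked complex is the very one you want to describe.

An ordinary equilibrium titration will do. Keep DNA in excess over enzyme, add nucleotide until fluorescence levels off, correct for dilution and inner-filter absorption, and report the fitted constant as that complex's net Kd.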